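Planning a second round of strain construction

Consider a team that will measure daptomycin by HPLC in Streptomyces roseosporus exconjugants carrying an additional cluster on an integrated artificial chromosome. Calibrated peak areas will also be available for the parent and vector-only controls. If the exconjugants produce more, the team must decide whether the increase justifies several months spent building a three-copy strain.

First build a strain whose only cluster is one verified copy at the integration site, with everything on the construct deleted from the native locus. The existing titers confound copy number with chromosomal context, and relocation alone can reproduce such gains in some hosts. Published outcomes vary between laboratories, so ferment several independent relocated clones beside your other strains.

If they equal the two-copy exconjugants, the increase provides no argument for a third copy. If the two-copy exconjugants outperform both them and the vector controls, dosage contributes, and a third copy is worth trying.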